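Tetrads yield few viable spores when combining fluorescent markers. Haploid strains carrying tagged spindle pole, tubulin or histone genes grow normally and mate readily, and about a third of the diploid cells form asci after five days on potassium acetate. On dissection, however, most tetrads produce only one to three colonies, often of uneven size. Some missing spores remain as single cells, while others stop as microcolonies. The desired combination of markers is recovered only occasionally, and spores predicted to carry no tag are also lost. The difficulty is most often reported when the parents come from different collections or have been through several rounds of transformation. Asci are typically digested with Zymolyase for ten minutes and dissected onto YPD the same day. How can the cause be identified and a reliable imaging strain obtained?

The likeliest cause is a chromosome abnormality in one parent. Death of untagged spores argues against the tags simply being lethal in combination. Cross each parent to a sound, untagged strain of its own background and dissect about twenty tetrads, alongside a wild-type cross, which should give at least 90% viability.

1. Aneuploidy or diploidization acquired during transformation is likely if one parent fails its test cross. A diploidized parent still mates, but the resulting triploid gives many dead spores and uneven colonies. Check ploidy by flow cytometry and individual chromosomes by sequencing depth, then return to an earlier stock or another transformant.
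2. Background differences or a translocation are likely if both parents pass but fail together. Rebuild the markers in one background.
3. Tags may disturb meiosis in the diploid, killing even untagged spores. Suspect this if independent euploid transformants all fail. Keep an untagged TUB1 copy alongside tagged tubulin, and tag only one gene of a histone pair.
4. Handling is implicated if the wild-type cross also fails. Reduce the digestion and use fresh plates.

The most dependable fallback is sequential tagging of one verified haploid, checking ploidy and freezing stocks at each step. Rare survivors of the poor cross may be aneuploid, so backcross them until viability is high and markers segregate 2:2, then compare two independent isolates by imaging.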